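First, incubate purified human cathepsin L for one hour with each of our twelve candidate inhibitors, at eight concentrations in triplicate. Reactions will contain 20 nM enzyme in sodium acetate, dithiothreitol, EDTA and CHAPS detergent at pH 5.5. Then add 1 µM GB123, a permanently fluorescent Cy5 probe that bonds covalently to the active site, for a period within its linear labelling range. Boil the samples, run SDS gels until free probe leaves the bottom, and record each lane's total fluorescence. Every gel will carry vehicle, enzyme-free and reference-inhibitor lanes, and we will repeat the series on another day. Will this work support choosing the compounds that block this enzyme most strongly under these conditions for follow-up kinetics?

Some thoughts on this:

Fluorescence here reports how much active enzyme remains available to the probe, so I need to know whether anything besides inhibition could change it. Whole-lane signal would be ambiguous in a lysate, because GB123 labels several cysteine cathepsins. With purified cathepsin L, though, there is only one target, and any labelled fragments from self-digestion still belong in the count. The dye glows whether bound or not, but free probe is run off the gel, and the enzyme-free lanes will reveal whatever background remains.

A covalent probe could also gradually overwhelm a reversible inhibitor, capturing enzyme each time the inhibitor lets go. Given long enough, even a good compound would look weak. However, labelling stops within the linear range, so the signal still tracks the fraction of enzyme available. The hour of preincubation may favour slow or irreversible binders, but that is part of the stated conditions, and the later kinetics will separate those mechanisms.

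Next I wonder about 20 nM enzyme. Blocking half of it takes at least 10 nM inhibitor if it is all active, so extremely tight binders could bunch together near that floor. That would obscure their exact order, yet they would all sit at the top of the list and be selected. The probe is in fiftyfold excess, so its depletion is negligible.

Finally, compounds might appear active by oxidising the catalytic cysteine, carrying metal contaminants or forming aggregates. Dithiothreitol keeps the cysteine reduced, EDTA captures metals, and CHAPS discourages aggregation and sticking to tubes. The enzyme is suited to pH 5.5, and any activity lost during the hour is shared by the vehicle samples. Vehicle and reference lanes on each gel make the gels comparable, while the second day tests reproducibility.

I am confident that this work will support choosing the strongest blockers under these conditions for follow-up kinetics. Go ahead as planned.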